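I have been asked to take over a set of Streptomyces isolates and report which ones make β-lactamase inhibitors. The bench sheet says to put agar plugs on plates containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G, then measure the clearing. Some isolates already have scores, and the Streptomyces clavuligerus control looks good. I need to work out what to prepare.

What would a blank plate tell me? With so little penicillin, a partly inhibited enzyme can probably still save the lawn, so a weak producer could look inactive. The control makes abundant clavulanic acid and cannot test that possibility, and neither can repeats. My priority is therefore to add a tenfold higher dose, including for everything already scored negative.

First, I will grow the isolates on soy agar and cut plugs around days 7–8. Activity can come and go, so I will sample earlier and later too if I can.

Second, I will pour matched indicator plates at 0, 6 and 60 µg/mL. That takes 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar.

Third, I need a confluent lawn at 60 and no clearing around sterile plugs. That dose rests on limited evidence, so if growth thins or I change indicator, I will titrate and use the highest concentration giving even growth. I will borrow a known weak producer if possible.

Fourth, I will read the plates together. Penicillin-dependent zones at both doses mark a candidate, and a zone only at 60 suggests a weaker or scarcer inhibitor. A zone at 0 means an antibiotic, which might hide an inhibitor. Three blanks become "not detected," with medium, age and doses attached.

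Fifth, I will check whether extracts of the hits block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control. I will extract with methanol, since ethyl acetate can leave polar compounds behind.

Finally, I will look for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because strains that make none can still give zones.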